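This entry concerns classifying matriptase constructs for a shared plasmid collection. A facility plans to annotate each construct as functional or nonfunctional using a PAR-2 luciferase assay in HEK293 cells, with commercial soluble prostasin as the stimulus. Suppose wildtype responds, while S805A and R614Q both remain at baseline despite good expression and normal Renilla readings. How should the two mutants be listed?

Only one of these mutants has lost a catalytic residue. S805A lacks the catalytic serine, whereas R614Q keeps it and is merely locked as a zymogen. In HEK293 cells, R614Q is unresponsive to soluble prostasin but signals with coexpressed active, membrane-anchored prostasin and HAI-1. A healthy wildtype response cannot warn you of this, since it tests the reagent only on an enzyme that can be cleaved.

Why does delivery matter? The zymogen might need prostasin to be held in the membrane, or it might need the continuous supply that expression provides. Both are only possibilities, and the following procedure works whichever applies.

1. Obtain a plasmid for full-length, active prostasin with an intact anchor.
2. In a 24-well plate, transfect 100 ng of it per well, together with 100 ng each of matriptase, HAI-1 and PAR-2 plasmids. Include 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter.
3. Prepare wildtype, R614Q and S805A versions. Add controls with inactive S238A prostasin and with each protease alone. These controls and S805A should remain close to background.
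4. On the same plate, repeat the soluble treatment of R614Q. Keep HAI-1 equal everywhere.
5. Give both delivery formats matching wells without matriptase. Divide firefly by Renilla, and compare each format with its own baseline.
6. Look for a modest induction. An R614Q signal found only after cotransfection shows that the routine assay misses real activity.

Avoid the annotation "fully functional" even if R614Q matches wildtype. The small induction could mask a difference, as could HAI-1, which inhibits the cleaved enzyme and apparently spares the zymogen. With the expected pattern in hand, list S805A as catalytically dead and R614Q as uncleavable but able to signal with coexpressed prostasin and HAI-1.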